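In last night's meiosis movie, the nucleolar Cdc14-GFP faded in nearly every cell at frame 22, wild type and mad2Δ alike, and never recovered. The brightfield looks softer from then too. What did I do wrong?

Most likely the focus slipped, and you may have done nothing wrong. Cdc14 release would be staggered between cells and would reverse, bleaching would be gradual, and neither would blur the brightfield.

Compare frames 21 and 22, then check the log for a z jump or lost focus lock. If the nucleoli are sharper in an end slice of the stack, it was focus. A sideways jump suggests a bump or a shifted chamber, especially if you changed medium then. If no plane is sharp, suspect a bubble or thinning immersion oil, which is common when travelling between positions. If only some fields suffered, the agar pad may have dried or the cells lifted.

Next time, warm the stage and objective for at least an hour, clamp the chamber, seal any pad and let the sample settle for 20 to 30 minutes. Use fresh oil, keep positions close together and run through them all before starting. Turn on hardware focus lock, or failing that use brightfield autofocus, and add 2 µm to each end of the stack.

You can keep frames 1 to 21, and later ones may be usable if the nucleoli stayed within the stack. Otherwise, treat unfinished cells as censored at frame 21, and make sure your script doesn't score the fade as anaphase.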